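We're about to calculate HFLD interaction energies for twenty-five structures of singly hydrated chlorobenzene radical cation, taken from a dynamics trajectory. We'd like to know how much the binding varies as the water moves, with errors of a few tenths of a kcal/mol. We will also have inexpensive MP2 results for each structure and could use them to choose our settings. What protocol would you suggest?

Most people would see which reference works best in MP2 and carry it over. That points to restricted open-shell Hartree–Fock (ROHF), which looks convenient because HFLD's dispersion step needs a restricted determinant anyway. Yet for these complexes HFLD does better with an unrestricted (UHF) reference energy, by about 0.3 kcal/mol on average at tight settings.

So calculate the two pieces separately. Get the counterpoise-corrected interaction energy from UHF, get dispersion from quasi-restricted orbitals (QROs), and sum them. Your target calls for TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation.

Check ⟨S²⟩ in every snapshot and its cation fragment. Where it strays by more than 0.2, a guide that hasn't been calibrated, add ROHF and QRO totals. There is thin evidence that UHF can be worst when spin is badly contaminated.

Even if nothing strays, let converged DLPNO-CCSD(T) on one typical snapshot judge all three references. Go ahead with UHF if it meets your tolerance, change if a restricted total is clearly closer, and move to full DLPNO-CCSD(T) if every one falls short.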